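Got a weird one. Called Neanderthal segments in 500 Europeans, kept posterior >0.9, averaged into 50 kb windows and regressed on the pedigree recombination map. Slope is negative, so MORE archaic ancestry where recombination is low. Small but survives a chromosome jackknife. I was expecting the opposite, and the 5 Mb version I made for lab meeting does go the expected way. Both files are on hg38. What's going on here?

My best bet is that the 50 kb slope reflects your power to detect segments. Where recombination is low, archaic tracts stay long and carry more informative sites, so they clear 0.9, while short tracts elsewhere get dropped. Averaging 500 people can't recover a tract missed in every carrier. At 5 Mb, much of the variation in power averages out and the expected effect of selection can show through. The jackknife won't catch this, because every chromosome shares the bias.

I'd check these in order:

1. The cutoff is discarding short tracts. Redo the regression with mean posteriors, then with cutoffs of 0.5, 0.7 and 0.9. A slope that grows more negative with stringency points to detection. Keep the unthresholded values alongside your calls from here on, though they still shrink toward the prior where information is poor.

2. The slope depends on the caller. Run a second one and correlate the two maps at each scale. Neanderthal maps can agree poorly at 50 kb and need several megabases to agree well. Infer selection only where the result holds across callers and cutoffs, remembering that callers can share a bias.

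3. Local diversity is affecting the caller. Background selection reduces diversity and incomplete lineage sorting in low recombination regions, which can make archaic haplotypes easier to recognize. If the slope persists, add the B statistic, gene density and informative site density as covariates. Treat this as a diagnostic, since adjusting for B or gene density also removes real selection signal.

4. The two files handle windows differently. Average your 50 kb file up to 5 Mb and confirm that you recover the lab meeting result. Use callable bases as the denominator, and drop windows that are less than about half callable.

A real fine-scale reversal is possible, so the best test is to simulate neutral introgression in msprime, using your recombination map and a pulse of about 2% roughly 1,800 generations ago, then apply the same mask, caller and cutoff. The true tracts should give no slope on average, so any slope in the calls is your bias. If the real slope is still more negative, add background selection in SLiM before reaching for a biological explanation.

For the writeup, show observed and simulated slopes from 50 kb to 5 Mb, ideally with a wavelet decomposition, because small windows also contain the broad signal. Until then, I'd put more trust in the 5 Mb result.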